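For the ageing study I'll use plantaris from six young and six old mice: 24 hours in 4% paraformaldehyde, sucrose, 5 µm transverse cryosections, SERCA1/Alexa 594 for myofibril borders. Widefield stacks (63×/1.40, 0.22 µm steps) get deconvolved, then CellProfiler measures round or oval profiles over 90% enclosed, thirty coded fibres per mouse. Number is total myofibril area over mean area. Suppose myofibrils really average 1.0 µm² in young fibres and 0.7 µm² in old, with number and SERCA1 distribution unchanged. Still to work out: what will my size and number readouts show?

Let's turn the areas into diameters: about 1.13 µm for young myofibrils and 0.94 µm for old. Our lateral resolution is roughly 0.26 µm, and the axial sampling is adequate, so we can resolve both. SERCA1 outlines fast fibres, which dominate mouse plantaris.

Could preparation distort the comparison? Paraformaldehyde can shrink tissue and mask epitopes, sucrose draws out water, and freezing and cutting can tear or compress the lattice. But fixation also stabilises that lattice, and sucrose limits ice damage. Shared shrinkage cancels in the ratio. To erase the difference, young tissue would have to lose 30% more area than old, which is implausible with matched handling. Fixative autofluorescence and age-related lipofuscin add background, but red detection reduces the former, and scattered granules should spoil few profiles.

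Next we consider segmentation, since the bright border takes up some interior. If we lose roughly 0.05 µm from each radius, we measure 0.83 and 0.56 µm², a 33% decline instead of 30%. The enclosure filter could also reject slightly more small profiles, but with unchanged SERCA1 distribution and diameters several times our resolution, that should be modest.

So we should see old myofibrils about 30% smaller, near 0.7 versus 1.0 µm², with both absolute values possibly somewhat low. Number should be essentially unchanged, because total myofibril area per fibre and mean area both fall to 0.7 of their young values. Provided that total covers the whole fibre, our readouts will correctly show thinner myofibrils in similar numbers.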